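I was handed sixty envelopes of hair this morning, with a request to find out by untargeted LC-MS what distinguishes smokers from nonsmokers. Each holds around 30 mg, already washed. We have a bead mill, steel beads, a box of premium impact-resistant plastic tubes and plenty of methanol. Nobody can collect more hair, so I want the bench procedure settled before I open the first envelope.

My instinct is to grind and extract in one tube so that nothing is wasted. But the beads will score the plastic, premium or not, and methanol will pull contaminants out of it. Which loss can I repair? If I leave powder behind, the balance tells me how much I still have. If contaminants suppress an analyte, no filter recovers it. So I will accept losing powder.

I will vacuum-dry the hair to constant mass and mill short pieces dry with three beads for about 30 seconds. Next I will tap the powder alone into a fresh, tared tube and weigh it. I must resist scraping or rinsing out the remainder, since that would bring the contamination along. Only the fresh tube gets the 1 mL of methanol and the hour of sonication on ice. Each result becomes intensity divided by milligrams transferred.

My blanks will follow the same route. The support for this precaution is slim, so I will also extract some blanks directly in milled tubes and see how much their feature counts and total signal rise.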